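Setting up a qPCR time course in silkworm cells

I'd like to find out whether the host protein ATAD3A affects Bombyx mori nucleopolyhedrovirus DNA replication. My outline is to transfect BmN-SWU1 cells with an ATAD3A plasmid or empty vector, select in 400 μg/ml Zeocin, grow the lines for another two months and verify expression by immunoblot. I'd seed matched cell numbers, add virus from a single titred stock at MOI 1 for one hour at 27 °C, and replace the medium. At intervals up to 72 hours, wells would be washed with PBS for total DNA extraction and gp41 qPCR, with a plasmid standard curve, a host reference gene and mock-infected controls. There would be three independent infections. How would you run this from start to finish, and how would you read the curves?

Your cells first spend weeks adapting to Zeocin and the transgene. Zeocin breaks DNA, and resistance may not prevent all damage, which could matter because baculoviruses exploit the DNA damage response. However, both lines get the same exposure, so a false effect would require substantially different residual stress. That is unlikely in pools that grow and look alike, and your immunoblot after expansion checks that they still overexpress ATAD3A.

The hour with virus at 27 °C and the medium change are mild for these cells. At MOI 1, roughly 63% at most are initially infected, and the rest meet budded progeny later. Late differences can therefore include spread as well as replication, but early sampling separates these reasonably well.

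By 48 to 72 hours, infected cells round up and loosen, so a PBS wash could discard some of the richest in viral DNA. The host reference corrects for general cell loss, and selective loss should be small during the informative early rise. Pelleting floating cells and washing them with the rest covers the later points.

I would run it as outlined. Keep the lines as pools at matched passage, confirm expression close to infection, and seed both in Zeocin-free medium. Infect, rinse, and take a baseline immediately after the adsorption hour, then harvest at about 6, 12, 18, 24, 48 and 72 hours. Extract total DNA, dilute it into the range of the plasmid standards, and plot log gp41 copies per host reference copy for each infection. Mock wells should remain at background.

Expect a flat input level for roughly six hours, a steep rise through 24 to 48 hours, and then a plateau. With equal baselines, an earlier or steeper rise in the ATAD3A line means overexpression promotes viral DNA accumulation, and a slower rise means it restricts it, even if the plateaus converge. Different baselines point to binding or uptake, while separation only at late times suggests spread or survival. Overlapping curves mean extra ATAD3A has no detectable effect, although the endogenous protein could still be required.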